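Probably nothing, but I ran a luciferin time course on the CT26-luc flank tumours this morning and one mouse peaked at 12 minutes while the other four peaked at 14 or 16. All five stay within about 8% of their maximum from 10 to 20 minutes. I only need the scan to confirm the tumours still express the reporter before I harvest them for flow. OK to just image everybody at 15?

Yes, image everybody at 15 minutes. Peaks between 12 and 16 minutes are ordinary variation, and all five mice are on a broad plateau then, so an 8% difference won't affect a check for reporter expression. Keep the luciferin dose and route the same as this morning. If one is unexpectedly dark, reinject and reimage before calling it reporter loss, since a missed injection is the usual cause.

If these five are the mice you're harvesting in the next day or two, this morning's scans have already answered the question, and you can go straight to harvest.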